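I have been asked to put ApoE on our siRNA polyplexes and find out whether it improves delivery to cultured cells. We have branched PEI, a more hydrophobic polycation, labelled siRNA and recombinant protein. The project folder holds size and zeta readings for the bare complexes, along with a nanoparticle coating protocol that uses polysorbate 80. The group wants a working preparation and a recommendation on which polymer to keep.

My first question is what holds these particles together. They are electrostatic assemblies, and the polysorbate precoat was developed for solid particles. On polyplexes, 0.1% can leave uptake no better than free siRNA. I could easily miss that, because the buffer measurements would look healthy and more ApoE would stick. Diluting the surfactant might just destabilize the PEI complexes. I'll omit it and let the protein adsorb by itself.

For polymer mass in pg, I multiply pmol siRNA by nucleotides per duplex, N/P ratio and mass per protonatable unit. With 50 pmol of a 42-nucleotide duplex and PEI at N/P 7, that is 50 × 42 × 7 × 43, or about 0.63 µg. The other polymer needs its own values.

I'll add polymer to the RNA in 10 mM HEPES at pH 7.2 and wait half an hour. ApoE then goes in at 12.5 µg/mL for an hour at room temperature. That concentration is only a first guess, which I'll titrate against uptake.

Each well of a 24-well plate gets 50 pmol labelled siRNA, serum-free, for 24 hours. My comparators are free siRNA and bare complexes brought to the same volume. I need trypan blue before cytometry, especially since hydrophobic material clings to cell surfaces. Should anyone want a surfactant, I'll first measure its effect on uptake without ApoE.

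For binding, I'll spin a separate batch down twice, 10 minutes at 12,500 g each time, and compare it with an ApoE standard by SDS-PAGE. A blank Coomassie lane for PEI wouldn't surprise me.

My recommendation will rest on uptake and knockdown. I anticipate a marginal uptake gain for PEI, possibly without silencing, and a clearer benefit for the hydrophobic polymer. Few systems have been examined, so our cells must settle it. I won't claim receptor targeting without a competitor such as receptor-associated protein, or infer brain delivery from a plate.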